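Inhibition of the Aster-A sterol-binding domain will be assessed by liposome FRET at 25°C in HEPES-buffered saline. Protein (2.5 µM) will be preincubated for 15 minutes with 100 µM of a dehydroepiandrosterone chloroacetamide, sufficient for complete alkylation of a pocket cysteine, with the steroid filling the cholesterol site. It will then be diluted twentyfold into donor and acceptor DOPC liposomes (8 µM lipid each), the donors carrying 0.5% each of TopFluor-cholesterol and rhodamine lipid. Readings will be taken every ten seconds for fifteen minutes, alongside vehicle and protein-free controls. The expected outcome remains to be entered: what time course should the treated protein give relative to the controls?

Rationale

The signal depends on TopFluor-cholesterol leaving the rhodamine-containing donors, which relieves quenching and lowers FRET. After dilution, the protein is at 125 nM and the fluorescent sterol at about 40 nM. Vehicle-treated protein should therefore produce a clear rise in TopFluor emission that bends toward a plateau as sterol equilibrates, whereas protein-free liposomes should show only slow spontaneous exchange.

Recovery of activity after dilution is the first consideration. A reversible ligand might escape when its concentration falls twentyfold and membranes become available, but a chloroacetamide forms a thioether that is stable over this period. A tethered group could leave transport intact if it sat outside the cavity, but this steroid occupies the cholesterol site. Residual unmodified protein could also matter with carrier in excess over probe, although complete alkylation removes that source of transfer.

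Carryover deserves closer attention, because nearly 5 µM free compound accompanies only 16 µM total lipid. That ratio looks large enough to disturb the bilayers. However, the membranes occupy only about one hundred-thousandth of the volume, so even a partition coefficient of ten thousand would place roughly a tenth of the compound in them. A few mole percent of a neutral steroid should neither dissolve nor fuse DOPC vesicles, and it offers no evident means of ferrying a bulky sterol through water. It also lacks a visible chromophore that could interfere with either dye.

Finally, the blocked protein might still bind membranes and promote exchange by bringing them together. The isolated sterol-binding domain lacks the GRAM domain and membrane anchor used for bridging, however, and nearly neutral DOPC provides little electrostatic attraction. Surface contact alone should move very little probe.

The expected outcome is a nearly flat trace for treated protein, following the protein-free control and any slow drift in it throughout the fifteen minutes, with neither an initial burst nor a delayed recovery. Its transfer rate should be far below that of vehicle-treated protein. Confidence in this forecast is high, and the planned controls suffice.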